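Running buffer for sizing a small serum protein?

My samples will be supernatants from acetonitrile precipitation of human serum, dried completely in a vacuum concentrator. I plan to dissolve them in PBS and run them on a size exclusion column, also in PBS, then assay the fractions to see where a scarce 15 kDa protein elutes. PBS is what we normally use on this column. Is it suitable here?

Best answer: Yes. PBS causes trouble when it is the diluent during the precipitation itself. In human serum diluted twentyfold, it makes small, scarce markers fall out along with the abundant proteins, whereas water with 60–65% acetonitrile mostly keeps them dissolved.

Your PBS goes in after the extracts have been dried, when that separation is over and the acetonitrile is gone. Buffered saline works for size exclusion at that stage. Equilibrate the column in PBS, dissolve and clarify your samples, and collect fractions as you normally would.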